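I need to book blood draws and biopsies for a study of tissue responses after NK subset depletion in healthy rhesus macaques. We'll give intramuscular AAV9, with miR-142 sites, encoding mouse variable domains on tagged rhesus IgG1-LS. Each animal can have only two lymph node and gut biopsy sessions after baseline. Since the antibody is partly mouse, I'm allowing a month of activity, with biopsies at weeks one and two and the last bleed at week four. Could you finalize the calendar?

Don't build the calendar around a one-month lifespan. Such a chimera can deplete for months without immunosuppression, and tissue depletion can take three weeks, so your biopsies could come too early.

Long-term depletion is untested in uninfected macaques, so start two or three healthy animals first. Bleed at baseline, weekly through week eight, and at weeks 10 and 13, measuring serum antibody, anti-drug antibodies, targets and tag staining. If antibody collapses as anti-drug antibodies rise, try another clone, grafting or immunosuppression. If it plateaus with targets absent, book the cohort's biopsies for weeks three and 13.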